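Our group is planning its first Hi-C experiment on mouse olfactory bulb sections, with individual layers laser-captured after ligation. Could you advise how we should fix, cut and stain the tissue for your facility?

I would start with thin, lightly fixed coronal cryosections on membrane slides, stained only after ligation. Treat these settings as starting points, pilot them on one spare animal, and confirm that the slide format fits the capture microscope before buying.

Perfuse briefly with cold PBS, remove the bulbs and halve them coronally to help penetration. Fix in fresh 2% methanol-free formaldehyde for about 20 to 30 minutes at room temperature, then quench with 0.2 M glycine and wash. Keep the timing identical between animals, and avoid overnight fixation and paraffin, which make digestion harder. Cryoprotect in 30% sucrose at 4°C until the tissue sinks, embed in OCT and store at minus 80°C.

Cut at 8 to 10 µm onto UV-treated, poly-L-lysine-coated PEN slides. Thicker sections give more DNA but are harder to laser cut and can digest poorly with MboI, probably because it penetrates fixed tissue slowly. Let the sections adhere well, wash out the OCT, and carry out permeabilization, digestion, biotin fill-in and ligation in a sealed chamber. The warm SDS step is where sections are most likely to lift, so test it first. If they will not stay attached, process vibratome sections floating, still at 8 to 10 µm, and mount them after ligation. For that route, fix in 1% paraformaldehyde for 4 hours at 17°C so they withstand cutting and SDS.

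Stain with 0.1 to 1% cresyl violet for 30 to 60 seconds, pass through 70, 95 and 100% ethanol, and air dry without a coverslip. Bring the slides in a dry box, ideally for capture that day. Detergent weakens Nissl contrast, so also bring conventionally stained neighboring sections as a guide.

The granule and glomerular layers should be easiest to collect. The external plexiform layer has few nuclei, and the thin mitral layer will include granule cells, so both need more sections and cautious interpretation. Aim for 50 to 100 ng per layer per animal where possible, equivalent to roughly 10,000 to 20,000 whole nuclei before losses. In the pilot, check digestion and ligation by fragment size, measure DNA yield per captured area, and include an unstained whole section to reveal losses from staining and capture. The thickness limit may vary with tissue and enzyme, so try a few thicknesses with your own restriction enzyme. Micrococcal nuclease is no substitute, since it digests sections too thick for MboI.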